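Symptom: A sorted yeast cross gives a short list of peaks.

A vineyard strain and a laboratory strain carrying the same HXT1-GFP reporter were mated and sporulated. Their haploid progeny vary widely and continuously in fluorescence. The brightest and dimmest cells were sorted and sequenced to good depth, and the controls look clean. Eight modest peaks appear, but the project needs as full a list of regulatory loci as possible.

Likely cause: After one meiosis, neighboring alleles that raise and lower expression usually stay together and cancel. Harder sorting mostly selects on their net effect.

Remedy: Add meioses before selecting. Mate unsorted spores randomly in bulk and sporulate, then do so again, keeping populations large. Three meioses in total should roughly double the visible effect of a close, opposing pair and also sharpen peaks.

From over a million haploids of one mating type, sort about 100,000 per 5% tail of size-corrected fluorescence. Re-sort each pool twice in its own direction, after about 20 hours of regrowth each time, only if that costs you no meiosis. Sequence both pools, plus controls from before and after a sort that ignores fluorescence.

Compute G = 2Σ O ln(O/E) from observed and expected allele-by-pool counts, sign it by the frequency difference, and smooth with a 40 kb tricube kernel. Call maxima and minima, estimating the false discovery rate as control peaks divided by experimental peaks.

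Verification: Evidence for cancellation is indirect, and other labs report mixed results. Check that added peaks recur in an independent replicate more often than permuted positions do.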